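When a system has its own supply of the thing you are adding, the outcome may owe very little to your addition.

Microbiologists meet this when testing whether a compound carries iron into bacteria. They often enrich the medium with casamino acids, a protein digest that can contain an unidentified iron carrier. The bacteria then thrive with or without the test compound. A complex ingredient, included for one purpose, has quietly served another.

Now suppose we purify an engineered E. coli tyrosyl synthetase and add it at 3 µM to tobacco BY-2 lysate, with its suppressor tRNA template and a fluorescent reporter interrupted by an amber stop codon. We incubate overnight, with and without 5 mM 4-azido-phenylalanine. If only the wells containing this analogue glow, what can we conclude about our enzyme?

Here too we are adding one activity to a crude mixture, and anything in that mixture that does the same job will give the same signal. The lysate is our protein digest. We include it to make protein, but it brings a full set of enzymes that load amino acids onto tRNA. The dark wells tell us that the analogue is needed, without telling us who loaded it. We could be congratulating a dead enzyme.

In fact, BY-2 lysate makes reporter from this analogue and tRNA with no added synthetase, probably because tobacco enzymes do the loading. So run a reaction lacking only the synthetase, together with a template-free blank and a reference reporter without the amber codon. Subtract the blank from everything, then divide the difference between complete and synthetase-free reactions by the reference. Credit your enzyme only if that gain is reproducibly above zero.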